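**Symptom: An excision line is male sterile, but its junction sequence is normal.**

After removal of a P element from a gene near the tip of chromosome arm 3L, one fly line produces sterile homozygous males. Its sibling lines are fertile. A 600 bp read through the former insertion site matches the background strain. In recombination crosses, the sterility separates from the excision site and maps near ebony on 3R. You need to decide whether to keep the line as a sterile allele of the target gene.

**Background:** A clean junction read vouches only for the bases it covers, and excision lines can harbor tiny insertions or deletions 1–2 kb away. When a phenotype is unmapped or maps to the target, you should therefore sequence the entire gene and several kilobases around the site, alongside the parental chromosome, before blaming another mutation.

**Diagnosis:** Here the sterility has already been mapped to the opposite chromosome arm. A lesion within a few kilobases of the insertion site would almost always travel with that site in crosses, so it cannot explain this result. The ordinary reading, a second-site mutation, is correct. More sequencing around the target would not find the cause.

**Action:** Record the sterility as an unrelated mutation on 3R, and file the mapping data with the stock record. Drop the line from your candidate alleles unless the new mutation interests you in its own right. Continue screening the remaining excisions for deletions by flanking PCR, then sequence their breakpoints and test any phenotype by rescue in the normal way.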